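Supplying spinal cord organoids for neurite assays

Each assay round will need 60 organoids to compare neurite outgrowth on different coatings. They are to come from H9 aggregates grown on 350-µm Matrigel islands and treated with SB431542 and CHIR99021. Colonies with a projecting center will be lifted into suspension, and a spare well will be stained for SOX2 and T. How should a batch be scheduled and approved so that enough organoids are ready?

Your supply depends most on inducing before the islands fill. Confluent islands mostly yield domes, leaving little to pick.

1. Plate about 250,000 cells, as aggregates, per well of a 12-well plate. Give mTeSR1 the following morning.
2. Induce that afternoon, while gaps remain. Coverage of half or more is a practical target, and over nine in ten colonies should then protrude as bells or rings.
3. Supply neural induction medium with 10 µM SB431542 and 3 µM CHIR99021, fresh daily for three days, to drive caudal neural differentiation.
4. Approve the batch from confocal side views showing a local projection above a flat base. The spare well's markers are insufficient, because colony-wide domes usually also have SOX2 inside and T outside.
5. Free the protruding colonies gently without enzymes, to keep them intact. Place each in its own low-attachment well so that they cannot fuse.
6. Grow 60 plus spares for six days in neural induction medium with 20 ng/mL bFGF. Book the assay for nine days after induction begins.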